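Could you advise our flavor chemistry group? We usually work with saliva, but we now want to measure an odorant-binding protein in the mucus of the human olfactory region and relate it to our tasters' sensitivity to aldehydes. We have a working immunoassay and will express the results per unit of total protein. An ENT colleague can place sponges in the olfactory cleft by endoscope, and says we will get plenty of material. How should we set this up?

Pilot the sponge against a small head-down lavage before committing. Accurate placement and plentiful protein do not establish olfactory origin, since a cleft sponge probably collects largely respiratory mucus. For the Bowman's gland marker LCN15, expect lavage to be around tenfold richer per unit protein. The evidence is thin and may not extend to your target.

1. Assign the methods to opposite nostrils in a few tasters, randomizing sides.
2. For lavage, have the taster kneel, forehead on the floor, and instill 1 mL of saline at 37°C. After one minute, have them stand and drain the nostril into a tube.
3. Leave the cleft sponge on the other side for ten minutes. Also collect a respiratory reference with a ten-minute nostril sponge.
4. Snap-freeze the fluids in liquid nitrogen and keep them at −80°C.
5. Assay your target, LCN15 and total protein. For each protein, calculate enrichment as its share of total protein in the sample divided by its share in the reference.

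Choose the method with better enrichment, even if it yields much less protein.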